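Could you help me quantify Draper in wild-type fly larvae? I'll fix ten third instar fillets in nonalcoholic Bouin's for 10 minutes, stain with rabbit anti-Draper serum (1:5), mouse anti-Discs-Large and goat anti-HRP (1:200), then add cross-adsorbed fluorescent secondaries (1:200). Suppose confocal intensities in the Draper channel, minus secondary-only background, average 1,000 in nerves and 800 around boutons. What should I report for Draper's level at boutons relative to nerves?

Let's go through what touches the fillet. Bouin's can alter epitopes and add background fluorescence, but ten minutes is ordinary for this preparation, and region-matched secondary-only measurements account for that fluorescence. The mouse and goat primaries could leak into our channel through secondary cross-reaction, but cross-adsorbed secondaries from a compatible host such as donkey, scanned sequentially, should keep that small.

Then we reach the rabbit serum at 1:5, which means bathing the tissue in 20% serum. Besides anti-Draper, it carries all the rabbit's other antibodies. At roughly 10 mg/mL total IgG in serum, we are applying about 2 mg/mL, around a hundred times more than at a typical 1:500 dilution. At that concentration, weak cross-reactions and general sticking are likely to be substantial, including on nerve sheaths and the folded muscle membrane around boutons. Our secondary will faithfully detect all of it. The secondary-only control contains no rabbit IgG, so it subtracts none of this signal.

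Would that cancel in a ratio? It adds to each measurement, and need not add equally. For illustration, if it contributes 600 at both sites, the true ratio is 200/400, or 0.5. If it contributes 800 in nerves and 400 at boutons, we get 400/200, or 2. A difference of just 200 would erase the apparent gap, which is quite plausible here. Draper may well be present in both places without accounting for most of the brightness.

So we shouldn't report that boutons have 80% of the nerve level. The 0.8 describes total antiserum staining, probably with a large nonspecific share, and Draper's ratio cannot be recovered from these numbers. We should titrate the serum, roughly from 1:500 to 1:5,000, alongside identically processed draper-null larvae, preabsorbing it against null tissue if needed. We can then subtract the null signal separately for nerves and boutons and report the ratio of what remains.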